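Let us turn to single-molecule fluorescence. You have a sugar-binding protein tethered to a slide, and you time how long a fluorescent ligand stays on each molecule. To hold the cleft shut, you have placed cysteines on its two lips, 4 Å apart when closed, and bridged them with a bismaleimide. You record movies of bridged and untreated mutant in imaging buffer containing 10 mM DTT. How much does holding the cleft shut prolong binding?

Expect many untreated molecules to be shut already. Such close cysteines can form a disulfide that may withstand your buffer, hiding the effect you want. So titrate fresh DTT from 0 to 150 mM on untreated, bridged and wild-type protein. The bismaleimide survives, so dwell times that shorten only in the untreated sample point to a disulfide. Take your baseline where the untreated-to-bridged ratio first bottoms out, and keep that DTT in every wash and movie. You may need over 50 mM, but that figure rests on one helicase, so verify reduction by mass spectrometry.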